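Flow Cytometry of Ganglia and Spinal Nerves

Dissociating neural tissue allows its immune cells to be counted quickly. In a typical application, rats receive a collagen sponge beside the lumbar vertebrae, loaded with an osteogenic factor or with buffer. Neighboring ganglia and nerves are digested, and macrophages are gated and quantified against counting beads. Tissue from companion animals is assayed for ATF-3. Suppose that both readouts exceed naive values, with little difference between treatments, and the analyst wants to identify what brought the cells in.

A cytometer can count macrophages, but only the choice of groups can reveal their cause. Here every operated animal received a sponge. Even when it holds nothing but buffer, collagen can promote macrophage accumulation in neural tissue that appears to lie beyond its edge. Dissecting the ganglia cleanly away from the implant does not help, because the recruited cells are already inside them. Nor does high ATF-3 establish a surgical cause, as an operation without collagen can match that signal with a smaller infiltrate.

Begin, therefore, by adding rats that undergo identical surgery without implantation. Process all groups together with the same digestion and gates. Schedule collections around day 1 for injury, day 3 for inflammatory transcripts and day 7 for macrophages, keeping ganglion and nerve in separate tubes.

Let N, S, V and D be the means for naive, surgery-only, vehicle-sponge and drug-sponge animals. Compute S − N for the operation, V − S for the implant, and D − V for the added drug. Do this once for macrophage number and again for ATF-3. When V − S is near zero for ATF-3 but clearly positive for macrophages, surgical injury cannot be the whole account.

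Confirm the result by counting ED1-positive cells per area in sections of both tissues. Bulk CD68 mRNA is a weaker check and may miss the difference. Then examine pain timing and inflammatory gene expression, since a late influx without either sign of trouble may reflect resorption or healing.

If S is unavailable, describe an increase in both implanted groups without a detectable drug effect, and name the soaked sponge as a probable contributor confounded with surgery.

Evidence for this effect is limited, so let V − S establish its size for your material. Implants contained in the disc space may behave differently. A saline-sponge arm is needed to isolate the buffer's role, and a carrier-free drug arm to test for interaction.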